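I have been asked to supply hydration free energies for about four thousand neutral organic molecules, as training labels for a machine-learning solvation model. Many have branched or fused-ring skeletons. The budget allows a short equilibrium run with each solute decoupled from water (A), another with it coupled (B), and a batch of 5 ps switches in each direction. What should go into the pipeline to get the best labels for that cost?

First, I'll replace linear coupling with negative-smoothness enveloping distribution sampling, keeping soft-core interactions:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Linear hydration switches this fast almost always dissipate more, which can add roughly 2 kJ/mol of label error, though that penalty fades by 10 ps. Each end-state run gives me the mean μ and standard deviation σ of U_B−U_A. I'll set s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B) and E = (1−λ)μ_A + λμ_B. Each label I store will be the estimated A-to-B free energy plus the final offset, μ_B.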